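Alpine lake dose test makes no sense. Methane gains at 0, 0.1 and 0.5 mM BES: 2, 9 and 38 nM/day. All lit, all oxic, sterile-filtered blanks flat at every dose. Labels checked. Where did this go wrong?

Probably nowhere in your handling. BES inhibits methanogens, but it can also stimulate methane production many-fold in lit, oxic lake water, even with no detectable methanogen activity. Your flat blanks point to something the filter removes, most likely living cells, though they only exclude reactions in the dissolved phase.

A stress response by photosynthetic bacteria is the leading explanation, but the mechanism is unproven. The plankton could also be making methane from BES or an impurity. Your extra 36 nM/day is less than 0.01% of the top dose per day, so a trace contaminant would suffice. Another candidate is ethylene, which some microbes release from BES and which can merge with methane on a short GC run.

Check the peak, since that only takes an afternoon. Run a methane and ethylene mixture alongside your 0.5 mM headspace. If the standards overlap, cool the oven or use a column that separates them, such as alumina PLOT.

If it is methane, run triplicates of untreated water, your current BES and another supplier's BES at 0.5 mM, each in light and dark, sampling at 0, 6, 12 and 24 hours. Add lit, heat-killed whole water with and without BES. An effect from only one lot points to contamination, so replace it. The same effect from both implicates BES itself. A gain only in lit, live bottles suggests phototrophs, while one that survives killing suggests chemistry on particles or released cell material. With spare bottles, try BES plus 5 µM phosphate, since suppression would suggest a phosphonate precursor.

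Meanwhile, keep 2 nM/day as your net unamended rate, provided it clears your detection limit. Don't calculate a methanogen share by subtraction, even at a dose that leaves the rate unchanged, since stimulation could be offsetting inhibition. For their role, measure mcrA transcripts in unamended bottles at the start and end. Methyl fluoride is a fallback inhibitor, though it also inhibits methane oxidation.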